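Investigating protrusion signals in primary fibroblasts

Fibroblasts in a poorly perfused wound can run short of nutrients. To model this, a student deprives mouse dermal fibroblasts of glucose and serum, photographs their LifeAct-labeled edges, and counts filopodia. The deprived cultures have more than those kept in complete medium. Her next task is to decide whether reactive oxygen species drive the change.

Choose reagents by what they produce as well as what they consume. The antioxidant propyl gallate seems a natural inhibitor, yet at 20 µM it increases filopodia in starved U2OS cells. It probably acts like superoxide dismutase, turning external superoxide, which crosses membranes poorly, into H₂O₂, which enters and signals. Its failure to inhibit therefore cannot exclude oxidant signaling.

This explanation is inferred from one cell line, so fibroblasts need their own test. Titrate H₂O₂ in complete medium to find a nontoxic dose that induces filopodia, taking 0.2 mM for two hours as a reference. Confirm that catalase, initially 60 µg/mL, blocks that dose.

Then make the central comparison by starving cells with and without catalase. Using mean counts for each independent experiment, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed). Test any propyl gallate effect in fed cells, starved cells, and starved cells with catalase, keeping ethanol equal.

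Inhibition by catalase and induction by peroxide together support an extracellular H₂O₂ signal, especially if catalase also erases a gallate enhancement. Because catalase remains outside cells, a negative result leaves internal oxidants untested.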